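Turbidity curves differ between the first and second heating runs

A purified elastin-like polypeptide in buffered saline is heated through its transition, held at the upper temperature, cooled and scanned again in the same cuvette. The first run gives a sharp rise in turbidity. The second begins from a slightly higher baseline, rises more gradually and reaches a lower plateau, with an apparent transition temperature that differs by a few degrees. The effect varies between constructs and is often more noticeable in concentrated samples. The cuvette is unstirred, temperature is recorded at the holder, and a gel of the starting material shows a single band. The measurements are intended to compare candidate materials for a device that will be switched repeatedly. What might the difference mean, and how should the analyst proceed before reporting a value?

Most likely, the dense phase coalesced and settled during the hot hold, then redissolved incompletely. Leftover droplets raise the baseline, while depleted solution gives a later, weaker transition. Persistent aggregation is next likeliest, especially if the onset falls, followed by evaporation or bubbles.

Chill the cuvette on ice for 30 minutes, mix and rescan alongside a fresh aliquot. Recovery indicates slow redissolution. Otherwise, spin cold and measure soluble protein to check for lasting loss, which an SDS gel can miss. Short, hydrophobic ELPs, such as 20 leucine repeats, can stay aggregated far below their transition, especially when concentrated. This may not hold everywhere, so check by light scattering at 5 °C, and try bath sonication on ice.

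Compare candidates at one concentration, say 25 µM, capped and stirred at 0.5 to 1 °C per minute, with a probe in the liquid and identical holds. Report first and later transition temperatures separately, defined by steepest slope. Then run at least ten cycles at the device's concentration and timing, since slow recovery could itself disqualify a material.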